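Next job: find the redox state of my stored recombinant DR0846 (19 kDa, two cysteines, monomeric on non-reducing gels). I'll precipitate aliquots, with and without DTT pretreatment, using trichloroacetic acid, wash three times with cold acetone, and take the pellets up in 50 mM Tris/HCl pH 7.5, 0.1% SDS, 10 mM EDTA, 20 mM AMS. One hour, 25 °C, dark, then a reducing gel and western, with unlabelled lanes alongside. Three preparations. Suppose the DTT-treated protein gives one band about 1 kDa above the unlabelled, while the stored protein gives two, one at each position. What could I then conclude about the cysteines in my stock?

The shift reports added mass, about 0.5 kDa per AMS, so 1 kDa fits two labelled cysteines. Maleimides can also react with amines, but at pH 7.5 they strongly favour thiols. To mislead you, that side reaction would need to add about two labels to some molecules and none to others in the same tube. It would more likely give a smear or ladder, and a fully oxidised stock would simply stay at the unlabelled position.

Could the lower band be reduced protein that escaped labelling? Your DTT-treated sample shifts completely under the same conditions, which argues against that. Oxidation during handling should also be minor, because acid quenches thiol chemistry and the pellet dissolves directly into excess AMS.

You could conclude that the stock is a mixture of molecules with both cysteines free and molecules with both reversibly oxidised. Since the protein is monomeric and DTT restores full labelling, the oxidised form is most likely an intramolecular disulfide, with no appreciable sulfinic or sulfonic acid. Band intensities give approximate proportions if the western is in its linear range, and they describe the stock as stored, not the protein's state in cells.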